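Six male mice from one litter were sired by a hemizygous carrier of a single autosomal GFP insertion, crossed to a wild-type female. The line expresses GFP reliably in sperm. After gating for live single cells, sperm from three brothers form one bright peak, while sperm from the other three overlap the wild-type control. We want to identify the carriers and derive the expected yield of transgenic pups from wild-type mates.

Sperm fluorescence becomes doubtful evidence of carriage when littermates share a fetal circulation, as marmosets do, and retain each other's blood cells. These are mice, which ordinarily develop with separate circulations. Each male's signal therefore reflects his own genotype, and the three bright males can be taken as carriers, with routine genotyping sufficient for the records.

Meiosis puts a hemizygous insertion into half the spermatids. Cytoplasmic bridges spread its protein to the rest, producing one bright peak. Only the DNA is inherited, so n unlinked insertions give a transmission fraction of 1 − 0.5^n. Breed the bright males and expect 50%.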